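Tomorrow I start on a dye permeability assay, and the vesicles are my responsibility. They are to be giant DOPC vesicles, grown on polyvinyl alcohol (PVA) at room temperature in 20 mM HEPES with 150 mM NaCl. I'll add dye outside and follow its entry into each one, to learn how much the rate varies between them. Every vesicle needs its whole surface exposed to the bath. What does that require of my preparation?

The salt decides how I collect them. My instinct is to tap the chamber, but at 150 mM NaCl the DOPC will be a crowd of hemispheres still fixed to the PVA. Tapping would release packed clusters, with neighbors covering one another's surfaces, and sonication would leave me with flawed membranes.

I'll keep the lipid to 5 µl of 1 mg/ml, spread evenly on a 22 mm circle. When swelling is finished, I'll free single vesicles by gently pipetting 200 µl of buffer back and forth with the tip just above the film.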